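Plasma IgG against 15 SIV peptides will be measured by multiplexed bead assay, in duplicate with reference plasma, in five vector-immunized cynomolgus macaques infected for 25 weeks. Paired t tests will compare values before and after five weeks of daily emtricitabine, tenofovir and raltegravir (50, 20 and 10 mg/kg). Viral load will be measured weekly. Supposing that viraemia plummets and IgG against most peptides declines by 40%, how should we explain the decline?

The bead signal reflects the concentration of circulating IgG able to bind each peptide, which is set by the balance of secretion and clearance. During chronic SIV infection, some of this antibody comes from long-lived plasma cells and some from short-lived cells that are continually replaced under antigen stimulation. When replication is blocked, antigen production falls and the short-lived population shrinks. Existing IgG then clears with a half-life of roughly one to three weeks, so a partial decline over five weeks is the expected size and pace.

Could the drugs instead be suppressing antibody production directly? To lower IgG by 40% so quickly, they would have to shut down a large share of secretion by plasma cells. Emtricitabine and tenofovir inhibit viral reverse transcriptase, and raltegravir inhibits viral integrase. These doses are in the usual range for macaques, and none of the three acts as an immunosuppressant at therapeutic exposure. Indeed, effective treatment generally improves B cell function and responses to vaccination. Direct suppression is therefore not a credible explanation for a fall of this size. Total IgG may also drop somewhat as virus-driven B cell activation subsides, but that is another consequence of controlling the infection.

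We will attribute the decline to reduced antigenic stimulation following suppression of viral replication. For each peptide, we will report the mean paired change and its confidence interval, using log-transformed values normalised to the reference plasma and allowing for the 15 comparisons. Each of the five animals will also be plotted alongside its weekly viral load. The result would indicate that ongoing replication was sustaining a substantial part of the peptide-specific IgG, with the remainder reflecting long-lived plasma cells, residual antigen and antibody that has yet to clear.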